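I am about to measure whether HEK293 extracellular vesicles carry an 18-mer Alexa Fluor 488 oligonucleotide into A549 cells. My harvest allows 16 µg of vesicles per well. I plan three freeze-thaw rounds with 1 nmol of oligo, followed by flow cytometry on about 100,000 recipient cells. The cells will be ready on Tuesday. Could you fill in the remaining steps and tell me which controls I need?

What stands out is that you have only 16 µg per well. The customary ultracentrifugation to remove leftover oligo can strip a sample that small of nearly all its vesicle-bound fluorescence, probably because few vesicles are recovered. Leave the leftover oligo in and account for it.

Do your freeze-thaw rounds in 20 µL of Opti-MEM. Pipette all of it onto the cells, finishing at 250 µL of medium with vesicle-depleted serum. Your essential control is a full 1 nmol of oligo in the same buffer without vesicles, which puts both conditions at 4 µM. Untreated cells set the gate, and lipofection supplies a positive control.

Incubate for four hours, wash the cells, and acquire. The vesicle contribution equals loaded-vesicle fluorescence minus oligo-only fluorescence. Record percent positive as well. The gain may be modest, in which case you should titrate the vesicles, and it will not prove encapsulation.

Support for the spin problem is narrow. Should you want a cleanup later, first confirm that a spare prep lights up aldehyde/sulfate latex beads comparably before and after it.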